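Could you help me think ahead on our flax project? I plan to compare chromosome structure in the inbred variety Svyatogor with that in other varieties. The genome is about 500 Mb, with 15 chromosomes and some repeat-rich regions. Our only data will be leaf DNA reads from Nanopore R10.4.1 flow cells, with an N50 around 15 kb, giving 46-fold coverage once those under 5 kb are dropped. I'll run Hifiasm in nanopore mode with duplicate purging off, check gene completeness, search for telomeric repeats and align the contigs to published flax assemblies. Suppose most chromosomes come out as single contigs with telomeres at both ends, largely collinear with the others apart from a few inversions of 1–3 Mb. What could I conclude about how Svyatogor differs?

You could conclude that Svyatogor has essentially the same chromosome organisation as the other varieties, with no large translocations, fusions or fissions among the completely assembled chromosomes, and that it probably differs by a few inversions of 1–3 Mb.

The collinearity is strong evidence. A contig that runs from telomere to telomere and follows an independently assembled chromosome is very unlikely to be an accidental chimera. Your material also suits the method: an inbred line has little heterozygosity to confuse the assembly graph, leaving duplicate purging off is appropriate, and 46-fold coverage is ample.

Could the assembler have created the inversions by taking a wrong turn through repeats? To flip an internal segment while keeping both flanks in place, it would generally need oppositely oriented repeats at the two boundaries, too long for reads to span and too similar to tell apart. With an N50 around 15 kb, you have roughly 20-fold coverage or more in reads at least that long, enough to bridge most individual transposons. Longer repeats usually carry differences that Hifiasm can use, and those it cannot resolve tend to end the contig. Misjoins are therefore an unlikely explanation for a handful of inversions in otherwise continuous chromosomes. When you define the breakpoints, viewing your existing reads across them will provide the usual supporting evidence and show whether any lies in an exceptionally long repeat.

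Report each inversion with its coordinates, size, gene content and the assemblies it differs from. If Svyatogor differs from several assemblies that agree with each other, the inversion probably arose in its lineage. If only one published assembly differs, the change belongs to that variety or its scaffolding. For the few chromosomes still in pieces, limit the comparison to the assembled stretches. Overall, you would be describing a conserved 15-chromosome genome with a few local rearrangements.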